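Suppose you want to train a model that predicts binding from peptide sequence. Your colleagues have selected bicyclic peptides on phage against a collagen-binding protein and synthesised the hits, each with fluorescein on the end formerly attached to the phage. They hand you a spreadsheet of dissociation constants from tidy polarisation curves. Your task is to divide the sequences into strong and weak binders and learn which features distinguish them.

Most people would train on the spreadsheet as it stands, but its numbers describe dye conjugates. Even at an end that tolerated phage, a dye can obstruct binding or alter conformation enough to make a nanomolar peptide look micromolar. Your model would then learn that good sequences are bad. We have little evidence on how often this happens, so check before training. Mark each weak entry as unresolved, and retest it with the dye at the opposite end or, better, unlabelled by surface plasmon resonance. Assign the final classes from unlabelled affinities.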